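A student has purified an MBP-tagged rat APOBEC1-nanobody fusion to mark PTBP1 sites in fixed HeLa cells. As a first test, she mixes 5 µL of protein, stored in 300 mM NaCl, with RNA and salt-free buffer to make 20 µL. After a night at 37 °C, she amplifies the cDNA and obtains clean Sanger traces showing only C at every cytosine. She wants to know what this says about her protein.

Each edited molecule contributes T to the trace and each unedited molecule contributes C, so the edited fraction is f ≈ T/(C+T).

In a simple first-order model, f = 1 − exp(−kt). Good overnight conditions yield only about 25%, giving kt ≈ 0.3. A fivefold slowdown then gives about 6%, within Sanger's 5–10% noise floor. Thus a blank trace cannot distinguish inhibited protein from dead protein.

Both salt and cooling lower k, and either 75 mM NaCl or 25 °C can erase the signal. Final salt is the sum of stock concentration × added volume / reaction volume. Hers is 300 × 5/20 = 75 mM.

To reach 20 mM, she should concentrate the protein and add about 1.3 µL. She should incubate 1.2 µM enzyme with 0.1 µM RNA in 20 mM Tris pH 7.5, 5 mM DTT and RNase inhibitor for 16 hours at 37 °C. Labs disagree about these limits, so she should also try 50, 75 and 150 mM NaCl and a no-enzyme control.

It follows that ice-cold PBS holds k near zero during antibody targeting, while two low-salt rinses and warming restore it.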